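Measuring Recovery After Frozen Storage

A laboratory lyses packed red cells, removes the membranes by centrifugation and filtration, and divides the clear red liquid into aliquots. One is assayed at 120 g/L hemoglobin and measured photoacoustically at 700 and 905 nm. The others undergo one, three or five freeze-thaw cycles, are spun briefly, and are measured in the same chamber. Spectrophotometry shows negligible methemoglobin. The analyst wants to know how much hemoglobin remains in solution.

The material was already free of cells when the reference was measured. This matters because, in concentrated red cell suspensions, lysis lowers near-infrared photoacoustic amplitude even when total hemoglobin is conserved. Freezing such a suspension would confound a concentration measurement. Here there are no cells left to rupture, and both reference and samples are clear solutions, so the ordinary interpretation applies: amplitude follows absorption and hence concentration.

Hold temperature and geometry constant, and normalize each amplitude by incident fluence and gain. Using the extinction coefficients of deoxygenated and oxygenated hemoglobin, solve P = εHb·a + εHbO2·b at the two wavelengths. Form T = a + b for each aliquot and T0 for the reference. The concentration is then 120 g/L × T/T0, and fractional recovery is T/T0. As with any assay, confirm linearity with a dilution series and estimate precision from replicates.

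An unchanged T indicates full recovery within that precision. A reproducible decrease indicates that hemoglobin has left solution, for example as precipitate removed in the spin. No correction for lysis is needed.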